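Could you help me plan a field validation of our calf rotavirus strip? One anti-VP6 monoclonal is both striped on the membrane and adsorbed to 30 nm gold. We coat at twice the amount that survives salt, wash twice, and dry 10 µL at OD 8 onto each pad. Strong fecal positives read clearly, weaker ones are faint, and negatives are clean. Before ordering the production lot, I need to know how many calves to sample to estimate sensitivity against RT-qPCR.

Settle the conjugate dose before ordering, because your sensitivity estimate will apply only to that recipe. Your detector binds virus throughout migration and may occupy the epitopes that the identical capture antibody needs. More antibody per particle or more conjugate per strip can then weaken the line, especially in low shedders. Neither washing nor the many copies of VP6 rule this out.

The evidence is limited, and labs differ. Some strips work best near OD 0.5, while others improve until background stops them at OD 4–6, so check yours in both directions.

1. Repeat the salt challenge on OD 1 gold. The lowest loading that keeps A540/A620 near its unaggregated value, about 3, is your minimum.
2. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that minimum, adding 2.5 to bracket your recipe. Check their spectra for aggregation.
3. Test every loading at OD 0.5, 1, 2, 4, 6, 8 and 10, always using 10 µL.
4. Run negative feces, a weak fecal positive and a stronger positive at least in duplicate. Map line intensity and background against both factors.
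5. Select the stable condition with the strongest weak-positive line and clean blanks. Extend the grid if it lies on an edge. If the line remains faint, try more capture antibody or another running buffer.
6. Compare old and new detection limits with replicated serial dilutions, then fix the recipe and order the lot.

Now size the validation. For a 95% interval with half-width d around an expected sensitivity p, you need roughly 1.96² × p(1 − p)/d² PCR-positive calves. Assuming p = 0.85 and d = 0.07 gives 100 positives, or about 400 calves at 25% prevalence. Enroll scouring calves consecutively, read strips blind to PCR, and exclude the specimens used to choose the dose.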